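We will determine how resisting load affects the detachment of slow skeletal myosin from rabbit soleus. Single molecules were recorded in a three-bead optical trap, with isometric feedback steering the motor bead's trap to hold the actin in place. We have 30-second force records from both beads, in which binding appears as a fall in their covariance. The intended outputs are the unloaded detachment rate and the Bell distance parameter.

These records arise because bound myosin suppresses the beads' shared motion. Under feedback, however, covariance can rebound for a few milliseconds without release, even reaching its unbound level. Counting those rebounds as detachments would shorten lifetimes and place supposed baselines under load.

We will compute covariance over the shortest window that separates the states, typically 8–15 ms, and fit two Gaussians per record. Candidates must pass from the unbound mean to the bound mean and back, with boundaries refined at the threshold of least overlap.

Before any filtering, we will merge neighbors whose gap lasts less than two windows and shows no return of motor-bead force to baseline. Nearby long unbound stretches will define baseline and its noise.

Only then will we drop events shorter than two windows, allowing for that cutoff in the fit. Force will be averaged excluding 2 ms at each end, minus the relaxed baseline after final release.

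Because the evidence comes from cardiac myosin, we will check our traces for such interruptions, report the fraction merged, and refit without merging and with other gap limits.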